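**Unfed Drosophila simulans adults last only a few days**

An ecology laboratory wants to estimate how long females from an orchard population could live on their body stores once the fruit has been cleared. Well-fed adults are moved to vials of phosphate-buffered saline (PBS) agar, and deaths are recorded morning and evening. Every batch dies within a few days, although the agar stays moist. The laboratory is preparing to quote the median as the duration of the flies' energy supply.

**Possible cause.** The medium may be shortening life. In D. melanogaster, survival on PBS can fall days short of what reserves allow, however repeatable the curves are. The mineral base of the holidic diet, a chemically defined fly food, extends survival to an upper range of about ten days at 29°C. The evidence is narrow and the mechanism is unsettled, so test the benefit in D. simulans.

**Remedy.**

1. Confirm the following amounts against the published holidic recipe. For each litre, autoclave 20 g agar in roughly 850 mL purified water.
2. At about 60°C, stir in 100 mL sterile buffer made with 3 mL glacial acetic acid, 3 g KH₂PO₄ and 1 g NaHCO₃.
3. Using individual stocks, supply 250 mg each of CaCl₂·6H₂O and MgSO₄, 25 mg each of FeSO₄·7H₂O and ZnSO₄·7H₂O, 2.5 mg CuSO₄·5H₂O and 1 mg MnCl₂·4H₂O. Bring to one litre and dispense with no other nutrients.
4. Also pour PBS agar, water agar and a pH-matched mineral agar lacking acetic acid. The last controls for the acid's roughly 10 kcal/L.
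5. Run all four together at one temperature and 65% humidity, with 15 mated females in each replicate vial. Replace vials on alternate days and continue scoring twice daily.
6. Assay triglyceride and glycogen in flies close to death. If you also want tissue images, set aside vials through day seven or beyond, as pilot survival permits, because short assays can miss late lipid changes.

**Interpretation.** If flies live longer on one calorie-free medium than on another, reserves alone cannot explain the earlier deaths. Claim exhaustion only when the biochemical assays support it. Do not rescale the old medians, because no general conversion exists. Quote each new value with its species, strain, sex, medium and temperature.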